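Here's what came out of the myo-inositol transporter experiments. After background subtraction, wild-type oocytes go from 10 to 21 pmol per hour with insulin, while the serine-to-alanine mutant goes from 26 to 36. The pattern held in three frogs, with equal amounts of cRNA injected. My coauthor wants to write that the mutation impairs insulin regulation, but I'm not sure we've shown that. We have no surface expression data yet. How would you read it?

I agree that you haven't shown impaired regulation. Stimulation falls from 2.1-fold to about 1.4-fold, but insulin adds almost the same amount of transport, 11 versus 10 pmol per hour. The ratio shrinks because the mutant's basal uptake is 2.6 times higher, and that is your clearest finding.

My first guess is that the mutation raises basal surface abundance or activity and leaves the insulin response working. Your coauthor could still be right, though. If the mutant simply makes 2.6 times more protein, an intact response should take it to about 55, so 36 would be blunted. Equal cRNA doesn't guarantee equal protein. The third possibility is a ceiling, with either the uptake assay or the oocyte's trafficking machinery running out of range.

The quickest test is to titrate mutant cRNA down, trying a half, a third and a quarter of the present dose, until basal uptake matches wild type in the same batch. If it then goes from 10 to about 21, regulation is intact. If it only reaches about 14, your coauthor has a good case. Include a higher wild-type dose to see whether its fold response also shrinks, and check that uptake is linear with time at the highest rate.

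Then measure surface and total protein by biotinylation, with and without insulin, using an intracellular protein to check for leaky cells. More total protein points to synthesis or stability, a larger surface fraction to trafficking, and more uptake per surface transporter to altered kinetics.

With the existing data, plot each frog's absolute rates and report both increments and ratios. Test the genotype by insulin interaction with frog as the replicate, remembering that raw values compare increments and log values compare ratios.

For now I'd write, "The mutation increased basal uptake 2.6-fold. Insulin produced a similar absolute increase in both constructs, corresponding to a smaller fold stimulation in the mutant."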